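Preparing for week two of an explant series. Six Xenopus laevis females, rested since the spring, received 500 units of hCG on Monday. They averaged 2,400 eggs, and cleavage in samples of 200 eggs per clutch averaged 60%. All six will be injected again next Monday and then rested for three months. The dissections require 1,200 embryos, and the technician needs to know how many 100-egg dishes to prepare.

Most people would prepare 20 dishes, from 1,200 / 0.60, and worry about smaller clutches. That would probably leave them with spare eggs and too few embryos.

1. Expect about 2,400 eggs per female again, because one ovulation does not measurably deplete the next.
2. Multiply Monday's cleavage proportion by 0.65, giving 0.39, because eggs from a repeat induction tend to be less fertilisable.
3. Divide the target by this figure. Since 1,200 / 0.39 is about 3,100 eggs, **prepare 31 dishes**.
4. Spread the dishes across females without mixing clutches, because individual failures are common.
5. Count cleaving eggs early, while more can still be fertilised.
6. Log both weeks' cleavage, including rested females tested on the same day with the same sperm. Evidence for the decline is thinner than for the unchanged yield, and it may be milder, so substitute our own week-two to week-one ratio after several cycles.
7. Check ethical approval before injecting, because a second ovulation temporarily raises stress hormone levels further. This guidance does not cover continued weekly induction.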